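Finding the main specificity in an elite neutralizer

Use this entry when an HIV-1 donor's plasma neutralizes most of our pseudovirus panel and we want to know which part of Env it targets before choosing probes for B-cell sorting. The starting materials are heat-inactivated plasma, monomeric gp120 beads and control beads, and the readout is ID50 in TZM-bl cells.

1. Titrate the plasma against single and double N332-supersite glycan knockouts and their matched wild types, whatever the beads show. Some broad plasmas that need these glycans lose little activity on gp120, even when ELISA shows complete removal of binding antibodies.
2. Look for an ID50 loss exceeding 2-fold in at least four backgrounds, ideally from different subtypes. This shows glycan dependence beyond a single strain, while confirming the epitope takes an isolated antibody.
3. Probe the apex, gp120-gp41 interface and membrane-proximal external region alongside, because a donor can have several specificities.
4. Check what the beads do to this plasma, since labs get differing results. If depletion is weak, titrate adsorbed and control plasma on a pair that responded in step 2. A knockout effect still above 2-fold means the beads left N332-dependent activity behind. A lower wild-type titer with no knockout effect means they removed it for that virus.
5. If step 2 is satisfied, include the N332 supersite in the sorting strategy, however little the beads depleted.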